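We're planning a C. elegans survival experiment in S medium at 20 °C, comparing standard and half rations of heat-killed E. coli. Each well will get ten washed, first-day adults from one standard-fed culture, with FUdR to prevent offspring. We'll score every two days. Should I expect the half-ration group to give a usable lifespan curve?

Cutting back a processed food always makes me ask what will run out first. If preparation has depleted something needed for growth, even a small reduction can stall development. With heat-killed E. coli, halving the ration can leave larvae arrested as dauers, probably because of nutrients lost in heating. That would rob a lifespan experiment of its adult cohort.

But this requires larvae on the reduced diet, and yours will finish growing before their food changes. Adults cannot enter dauer, and both groups will share the same upbringing.

So yes, expect an ordinary adult survival curve that you can compare with the control. Whether this particular dilution lengthens life is for the experiment to show. Assign the adults at random, count age from the same day in both groups, and score as planned.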